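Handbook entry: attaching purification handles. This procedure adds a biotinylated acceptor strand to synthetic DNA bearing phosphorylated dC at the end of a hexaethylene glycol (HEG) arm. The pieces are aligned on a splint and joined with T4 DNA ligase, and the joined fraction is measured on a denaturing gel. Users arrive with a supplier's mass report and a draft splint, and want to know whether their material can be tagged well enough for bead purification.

A hasty test with a long adenine spacer can wrongly condemn good material.

1. Count the unpaired splint bases opposite HEG, because they must fit its reach or loop out.
2. Use two thymidines, because two bases match its typical 19 Å span.
3. If extra length is unavoidable, keep thymidines, which can loop out. Six stacked adenines overreach HEG and give tens of times less product than six thymidines.
4. Check neighboring lengths with a phosphorylated standard, because this guidance rests on one model junction and an inferred mechanism.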